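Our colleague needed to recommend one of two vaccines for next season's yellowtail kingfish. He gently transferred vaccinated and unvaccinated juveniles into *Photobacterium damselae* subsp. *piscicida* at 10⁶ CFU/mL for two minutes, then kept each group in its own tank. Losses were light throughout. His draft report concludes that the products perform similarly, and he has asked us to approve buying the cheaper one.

The purchase should wait, because too few controls died to show whether either vaccine works. A stronger bath is unlikely to settle it. Intact skin and mucus appear to exclude this bacterium well, and brief exposure gives low, inconsistent mortality even at 10⁷ CFU/mL. The essential change is a small, uniform wound, after which mortality depends on dose. He should repeat the work as follows.

1. Obtain ethical approval for wounding, mark the groups, and allow any implanted tags two to three weeks to heal.
2. About three weeks ahead, test 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL in wounded, unvaccinated fish from the same cohort. Split about 20 fish per dose between two tanks, and include intact fish. The evidence for wounding is narrow and does not cover vaccine protection, so confirm a dose response in both tanks.
3. Take the concentration producing 60–80% mortality, provisionally 10⁶–10⁷ CFU/mL.
4. Have a blinded operator anesthetize every fish and make one 1–2 mm scalpel cut on its tail.
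5. Bathe the fish promptly for two minutes in aerated seawater at that concentration, confirmed by plate count.
6. Stock every tank with equal numbers from each group, at about 22°C. His original layout confounded vaccine with tank, and separation gains little because uninjured fish rarely contract the infection from others.
7. Keep wounded, sterile-bath controls in the shared tanks and on separate water to tell transmission from handling losses. Log accidental injuries.
8. Euthanize moribund fish, and examine them and the survivors by kidney culture and PCR.
9. For each product, calculate relative percent survival as 100 × (1 − vaccinated mortality/control mortality).

He can then weigh protection against price, noting that a cut may hide protection acting at the skin. If wounding is refused, intraperitoneal injection also gives dose-dependent mortality.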